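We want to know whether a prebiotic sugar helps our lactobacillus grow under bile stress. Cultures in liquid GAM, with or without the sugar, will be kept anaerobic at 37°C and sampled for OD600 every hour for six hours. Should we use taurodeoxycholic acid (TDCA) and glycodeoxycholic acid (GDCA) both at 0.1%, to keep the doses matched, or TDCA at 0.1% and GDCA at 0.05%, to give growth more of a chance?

Either choice commits you to drawing from the same mixture for hours. A recipe that is fluid when made need not stay so, and once it thickens, the pipette no longer collects a fair sample. Nor does one additive's good behaviour vouch for a close relative.

Here the doubtful mixture is GAM with 0.1% GDCA. Its late readings could be too high or too low, so you might credit the sugar with protection it doesn't give, or miss a real benefit.

Take your second option. At 0.1%, GDCA can slowly solidify GAM cultures, whereas 0.05% allows six hours of sampling. TDCA is workable at 0.1% despite having the same deoxycholate core. Nobody knows why, and the observation has little independent support, so run a six-hour pilot with and without cells, including the sugar. Tilt and pipette each tube hourly, and lower the dose in any that thickens. If matched doses matter, add a comparison with both salts at about 1 mM.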